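In cultured Aplysia growth cones, the tips of growing nerve fibers, extracting live cells with detergent reduces subsequent DNase I staining less in the thick center than in the thin, filament-rich periphery, where most is lost. Fluorescent DNase I is used to map actin monomer (G-actin), but it also binds filament pointed ends. Reading all staining as soluble monomer overlooks this uneven residual, and expecting it mainly where filaments are dense gets its location wrong.

Raw staining mostly follows thickness, so divide it by the signal from injected, fixable 10 kD fluorescent dextran. Permeabilizing fixed cones preserves the shape of the dextran profile. The ratio does not remove off-target binding, but in these cones it reveals peripheral enrichment that the residual does not explain.

Probe binding by mitochondria may explain part of the central residual, in which case the ratio understates peripheral monomer enrichment. Alternatively, the center may retain real monomer during extraction.

Check your own residual with two sister coverslips. This is a workable recipe:

1. Fix one for 20 minutes in 4% formalin in artificial seawater with 400 mM sucrose, then permeabilize it.
2. Extract the other alive for 3–5 minutes in 1% Triton X-100, 100 mM PIPES (pH 6.9), 10 mM KCl, 100 mM NaCl, 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, about 20% sucrose, about 10 µM phalloidin, 10 µM Taxol and about 10 mg/mL BAPTA (roughly 1000 mOsm). Wash once in PIPES-based buffer, then fix for 20 minutes in that buffer with 4% formalin.
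3. Stain both with 5 µg/mL fluorescent DNase I, image identically and subtract background.
4. For each region, divide the mean extracted signal by the mean fixed-first signal to get the residual fraction.

Whether the pattern holds in vertebrate growth cones, fibroblasts or keratocytes isn't established, so run this check when comparing their thin and thick regions. Adjust the solutions' osmolarity for nonmarine cells. Repeat the check after treatments that move organelles or change filament number.

If the fractions are small or equal, keep the plain ratio. Otherwise, report them alongside it and repeat with longer extraction and a mitochondrial marker that survives detergent. If the residual keeps falling, washout may be incomplete, so do not subtract it. If it is stable and overlaps the marker, first try masking mitochondria in marker-labeled, fixed-first cells and recalculating the ratio. If it is stable elsewhere, treat its source as unknown and confirm the gradient with a second G-actin probe.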